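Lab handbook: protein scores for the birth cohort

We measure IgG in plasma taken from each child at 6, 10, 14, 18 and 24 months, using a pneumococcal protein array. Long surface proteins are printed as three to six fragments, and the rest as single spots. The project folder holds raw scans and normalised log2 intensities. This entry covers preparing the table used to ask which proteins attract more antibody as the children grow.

Fragments of one protein need not mature on the same schedule. An immunodominant one may be at its limit by six months, so a score based on the brightest spot can miss everything that develops afterwards.

1. For each child and protein, calculate Pearson correlations between all fragment pairs across the five visits, using log signals. Average over pairs and children, because five points give a noisy estimate. Checking whether the top fragment changes is no substitute, since a saturated fragment can win every visit.

2. Compare the averages with those of proteins near background. Flag strongly bound proteins that do no better, because fragments of real antigens should generally move together.

3. Plot every fragment against age, beginning with flagged proteins. This is the deciding step. Poor correlation can mean a high, flat fragment above changing ones, or a lone responder among silent ones. Examine raw intensities too, as normalisation can disguise a ceiling.

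4. Retain consistently bright fragments, which may carry the strongest real response. If possible, probe with unrelated human monoclonal antibodies. A lack of binding argues against nonspecific capture.

5. Where a flat leader hides change, add all k log signals, including the leader's, and divide by k. Use identical fragments at every visit so that scores stay comparable. With four fragments, a shared rise in the lower three appears at three quarters of its size. Single spots keep their values.

6. Keep the maximum for a lone unsaturated responder, because averaging divides its change by k. Either score suits parallel fragments.

7. Overlay the mean, maximum and fragment trends. Averaging only lessens the masking, so if the protein still looks flat, also report its dominant region and remaining fragments separately.

Evidence for this behaviour is narrow, and saturation is only a suspected cause. Let each protein's plots decide.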